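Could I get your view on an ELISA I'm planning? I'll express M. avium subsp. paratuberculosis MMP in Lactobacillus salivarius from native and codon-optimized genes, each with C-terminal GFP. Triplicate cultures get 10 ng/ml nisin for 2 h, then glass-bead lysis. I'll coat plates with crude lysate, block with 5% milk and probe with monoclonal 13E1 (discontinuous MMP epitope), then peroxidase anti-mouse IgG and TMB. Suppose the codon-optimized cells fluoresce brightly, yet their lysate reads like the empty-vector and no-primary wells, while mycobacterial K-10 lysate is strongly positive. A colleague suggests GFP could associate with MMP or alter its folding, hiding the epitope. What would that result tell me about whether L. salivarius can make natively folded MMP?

The strong K-10 signal would show that the antibody and detection reagents work, and that the epitope can survive coating in a crude lysate. Bright cells would show that the optimized gene is translated and that GFP folds. That makes poor expression an unlikely explanation, but it says little about the shape of the attached MMP.

So could GFP really hide the epitope? It would have to cover the binding site or disturb the structure that forms it, and both are quite plausible here. GFP is about 27 kDa, nearly as large as MMP at about 35 kDa. The antibody needs separate stretches of sequence brought together correctly, and MMP assembles into large multimers, where a bulky partner on every subunit could disrupt packing. Your positive control has no tag, while every MMP construct in Lactobacillus does. Host and tag therefore change together, and a host that cannot fold MMP would give the same blank wells as a tag that spoils the epitope. The native-codon construct cannot separate these explanations, because it encodes the same fusion.

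I would add codon-optimized MMP without GFP, induced, lysed and coated alongside the fusion. I would also run a Western blot with an antibody to a linear MMP epitope, on both soluble and pellet fractions, to check that intact protein is reaching the plate. If untagged MMP binds 13E1, the host can form that native epitope and the fusion was the problem. If it is abundant and soluble but still negative, folding or assembly in this host becomes a much stronger suspect.

As planned, the result would tell you only that the fusion lysate presents no detectable 13E1 epitope. It would leave open whether L. salivarius can make natively folded MMP, and you need the untagged construct to find out.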